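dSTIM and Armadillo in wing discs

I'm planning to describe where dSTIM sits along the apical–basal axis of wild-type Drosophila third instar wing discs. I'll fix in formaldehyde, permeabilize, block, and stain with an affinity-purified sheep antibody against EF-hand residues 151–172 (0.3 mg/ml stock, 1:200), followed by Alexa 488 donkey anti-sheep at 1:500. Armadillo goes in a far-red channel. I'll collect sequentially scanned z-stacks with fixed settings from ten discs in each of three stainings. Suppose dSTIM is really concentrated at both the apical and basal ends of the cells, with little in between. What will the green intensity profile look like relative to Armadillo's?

Armadillo provides an apical landmark because it is concentrated at adherens junctions, just beneath the apical surface, with weaker signal along the lateral membranes. The question is whether the green channel will faithfully report dSTIM against it.

Nonspecific binding could add haze or outline the tissue surfaces. To conceal the true pattern, however, it would need to rival the specific signal. An affinity-purified antibody at 1.5 micrograms per millilitre on blocked tissue is an ordinary, fairly dilute stain, so a modest raised baseline is more likely. Omitting the primary checks the secondary, while compartment-specific knockdown would confirm specificity. Sequential scanning limits bleed-through, although the far-red secondary should not be raised in goat, since anti-sheep antibodies recognize goat IgG.

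Signal also weakens with depth. Across roughly 30 to 50 micrometres of columnar epithelium, this may lower the peak farther from the objective, but it is unlikely to erase it in a well-mounted disc. The peaks are also much farther apart than the confocal axial resolution of about a micrometre. Profiles are best taken through flat pouch regions, excluding the overlying peripodial layer.

The green profile should therefore have two peaks separated by a low trough. One will lie apically, overlapping or close to the main Armadillo peak, and the other will lie at the basal end, where Armadillo is weak. Their relative heights will be only approximate, and the apical overlap will indicate a shared level in the cell without establishing that dSTIM is part of the junctions.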